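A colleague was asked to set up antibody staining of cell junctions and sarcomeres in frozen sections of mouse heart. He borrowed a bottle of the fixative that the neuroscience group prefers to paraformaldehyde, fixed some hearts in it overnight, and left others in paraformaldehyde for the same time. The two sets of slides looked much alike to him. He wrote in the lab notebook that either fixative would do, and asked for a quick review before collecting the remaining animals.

His conclusion is premature until he reads the label on that bottle. Brain fixatives based on glyoxal contain acetic acid, which can drag cardiac junction staining down to the level of overnight paraformaldehyde (PFA). A tie may therefore mean that both preparations are poor. If the bottle holds 9% glyoxal with 8% acid, he should also expect brittle hearts, shrunken fibers and lost striations.

The essential correction is to repeat the work without acid or ethanol. He should dilute 3 mL of 40% glyoxal with 37 mL of PBS to make 3%, note its pH, perfuse after a PBS flush, and fix overnight at 4°C. Either additive can be tested later, one at a time.

He also needs a 15-minute 4% PFA control, because overnight PFA is too easy to beat. To score the slides, he should draw intensity profiles across stained structures and divide peaks by valleys. Eosin staining will reveal widened gaps between fibers. Support for this recipe is still slim, and some targets gain nothing, so those checks should decide.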